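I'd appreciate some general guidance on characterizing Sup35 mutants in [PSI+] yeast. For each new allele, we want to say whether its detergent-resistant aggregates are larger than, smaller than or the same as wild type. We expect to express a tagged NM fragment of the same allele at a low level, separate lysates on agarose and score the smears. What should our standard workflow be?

Make a tracer-free comparison the first step for every allele. Run mutant and wild type together by SDD-AGE at matched Sup35 levels, use a Sup35 antibody, and assign your size category from those lanes.

Low expression doesn't make a fragment harmless. With strong [PSI+] in 74-D694, just one copy of matching NM-HA conceals the modest enlargement produced by deleting residues 98–111. The repeat expansion R2E1, in contrast, keeps its smaller aggregates with the fragment. How far masking extends to other alleles, variants or backgrounds is unsettled, so neither case predicts your next mutant.

When you need a tag, default to allele-matched, full-length Sup35 with three HA epitopes between M and C, and make sure it reproduces the untagged comparison.

To justify an existing fragment, put both genotypes, with and without it, on a single anti-Sup35 blot, and replicate with independent cultures. A reproducible tracer-free shift must persist in direction and approximate size. If it does, you can use that fragment for sizing that mutant. If it doesn't, or there is no shift to test, choose the full-length tag.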